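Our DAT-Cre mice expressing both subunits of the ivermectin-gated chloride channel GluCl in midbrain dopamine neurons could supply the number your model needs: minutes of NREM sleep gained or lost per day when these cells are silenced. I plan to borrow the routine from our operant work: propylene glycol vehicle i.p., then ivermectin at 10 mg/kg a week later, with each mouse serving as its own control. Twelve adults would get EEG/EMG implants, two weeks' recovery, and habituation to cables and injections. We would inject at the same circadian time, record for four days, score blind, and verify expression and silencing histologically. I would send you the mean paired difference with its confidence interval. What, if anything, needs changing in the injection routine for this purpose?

Giving vehicle first makes sense, because ivermectin lingers for days and could contaminate a later vehicle recording. It does tie treatment to order, although recovery and habituation should limit drift over one week. Matching injection times handles circadian phase, and propylene glycol is present in both sessions.

That leaves the question of what else changes with the second injection. Each mouse gets both dopamine neuron silencing and ivermectin throughout its body. Ivermectin also acts on mammalian GABA-A and glycine receptors, among others. P-glycoprotein keeps much of it out of the brain, but your method depends on some getting in, and 10 mg/kg is a substantial dose. A direct effect on sleep is therefore a real risk, even if your operant work showed no impairment, since a mouse can perform normally in a session and still sleep differently over the day.

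The effect need not be large to matter. Against roughly 600 minutes of daily NREM sleep, a 5% shift is 30 minutes, all of which my model would attribute to dopamine neurons. Pairing cannot remove it, because drug and silencing always arrive together, and histology cannot tell us which of them changed sleep. A lower dose might reduce the problem, but would leave it unmeasured and could weaken silencing.

So please keep the dose, timing and order, but give the same two injections to a concurrent, similarly sized group of DAT-Cre littermates without functional GluCl, otherwise prepared and recorded identically. Then send me the ivermectin-minus-vehicle difference in the GluCl mice minus the same difference in those controls, with its confidence interval, for each recording day. That subtracts both the drug's own effect and any shared order effect, giving the number the model needs.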